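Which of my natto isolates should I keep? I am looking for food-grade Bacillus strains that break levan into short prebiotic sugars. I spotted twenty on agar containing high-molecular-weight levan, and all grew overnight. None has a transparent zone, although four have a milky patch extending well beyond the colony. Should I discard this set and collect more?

Keep them, and test those four first. Endo-levanase can cloud levan agar through partial digestion, so milky zones deserve the same follow-up as transparent ones. Melt plugs from each patch, its boundary, faraway agar and an uninoculated plate, then compare them by thin-layer chromatography with levan and small-sugar standards. A series of oligosaccharide spots unique to the patch and boundary supports endo-cleavage, whereas fructose alone points towards exo-cleavage. Support for this appearance is limited, and secreting organisms like yours may look different, so check some unchanged isolates too before discarding any.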